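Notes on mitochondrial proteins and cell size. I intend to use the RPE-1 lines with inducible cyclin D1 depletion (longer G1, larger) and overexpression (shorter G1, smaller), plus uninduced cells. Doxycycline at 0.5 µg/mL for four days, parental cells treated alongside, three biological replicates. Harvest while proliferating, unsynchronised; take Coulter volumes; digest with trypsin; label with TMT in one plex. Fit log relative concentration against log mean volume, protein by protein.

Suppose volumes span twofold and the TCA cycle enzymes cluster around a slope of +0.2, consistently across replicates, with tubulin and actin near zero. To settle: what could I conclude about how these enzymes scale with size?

The TCA enzymes modestly superscale across these lines, making up more of the proteome in larger cells. A slope of +0.2 means roughly 15% higher relative concentration per volume doubling. If total protein tracks volume, their amount per cell rises about 2.3-fold, against twofold for actin and tubulin.

Agreement across enzymes and replicates argues against noise, and the flat cytoskeletal proteins argue against a normalisation offset. TMT compression would tend to understate the slope. Doxycycline can impair mitochondrial translation, but both size extremes receive the same dose, and the treated parental cells measure its effect. Attributing the trend to size itself, independently of cyclin D1 and G1 length, would take a size-sorted comparison.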